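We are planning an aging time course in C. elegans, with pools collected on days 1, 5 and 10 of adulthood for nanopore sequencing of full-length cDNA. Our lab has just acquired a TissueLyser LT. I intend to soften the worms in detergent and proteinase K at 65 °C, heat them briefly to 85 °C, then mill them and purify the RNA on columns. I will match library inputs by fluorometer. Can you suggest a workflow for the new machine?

Use the mill, but drop the softening step. Worms that have been through that heated digestion give degraded RNA from a bead mill just as they do from a shredder column. Expect an RNA Quality Number (RQN) of roughly 5, with a yield normal enough that your fluorometer will show nothing wrong. Undigested worms chilled in RNAlater give a similar amount at an RQN of roughly 10.

At each age, stand 2 mL tubes on dry ice with one 5 mm stainless steel bead apiece. Add each pool in 30 µL of RNAlater and leave it there for 15 minutes. Treat the RNAlater and the cold as required steps. Give the tubes 2 minutes at room temperature, add 600 µL of RLT, and run the TissueLyser at 50 Hz for 4 minutes.

Clear the lysates at 16,873 × g for 3 minutes and add one volume of 70% ethanol to each supernatant. Purify on RNeasy Mini columns, eluting with 30 µL of water. Match library inputs among the pools that score 8 or higher.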